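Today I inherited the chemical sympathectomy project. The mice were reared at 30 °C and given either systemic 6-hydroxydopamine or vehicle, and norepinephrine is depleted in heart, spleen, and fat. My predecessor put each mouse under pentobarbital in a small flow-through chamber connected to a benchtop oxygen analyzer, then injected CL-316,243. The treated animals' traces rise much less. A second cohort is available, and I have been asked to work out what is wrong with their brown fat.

A mouse's oxygen uptake depends on delivery by the heart and lungs as well as demand from fat. CL bypasses the missing nerves to the adipocytes, but these animals probably cannot counter pentobarbital's depression of delivery. I could get those low traces from perfectly good tissue, even with equal anesthetic doses. That explanation is untested and the supporting evidence is narrow, so I need to check our model.

I'll run the second cohort awake, connecting the analyzer to a cage at 33 °C. Each mouse gets 90 minutes to acclimate, then saline to show its handling response. After a fixed settling interval, I'll give CL at 1 mg/kg subcutaneously. My readout will be mean uptake over roughly 40–180 minutes minus settled baseline, compared within sex with mass as a covariate. I'll track activity too.

If a gap survives, I'll measure respiration in collagenase-digested brown fat at baseline and after 1.25 µM CL, 1 µM oligomycin, and 10 µM FCCP. Normal rates, depot mass, UCP1, and respiratory chain proteins would send me looking elsewhere.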